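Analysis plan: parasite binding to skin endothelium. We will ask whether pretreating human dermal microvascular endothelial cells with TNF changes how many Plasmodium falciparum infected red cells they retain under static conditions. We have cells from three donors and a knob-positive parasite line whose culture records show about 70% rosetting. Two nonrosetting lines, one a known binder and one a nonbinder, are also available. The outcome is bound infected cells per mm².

Parasites will be added as unpurified rings, so that they settle before PfEMP1 appears and rosettes form. A one-hour trophozoite assay could read negative in both groups, probably because rosette partners cover the infected cell. Purified mature stages aggregate with each other, sheared rosettes reform immediately, and heparin can block adhesion.

1. We will seed fibronectin-coated eight-well slides at least 48 hours ahead, aiming for over 70% confluence, and pretreat half the wells with TNF.
2. We will require at least 60% rosetting in the preceding cycle, since rings cannot be scored.
3. Each well will receive 500 µL of synchronized rings at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium.
4. Coculture will run overnight at 37°C in 5% CO₂. Pilot smears will confirm normal growth and set the endpoint at pigmented trophozoites.
5. Because attachment is weak, we will wash by gravity alone. With chambers removed, slides will rest face down on supports for 30 minutes in warm, bicarbonate-free RPMI, pH 7.2.
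6. We will fix for one hour in 2% glutaraldehyde, which removes most rosette partners, and stain with Giemsa.
7. We will count at least ten preselected fields, adding more if clustering makes estimates unstable. Density is total bound infected cells divided by total area in mm². Treated and untreated wells will be compared within each donor.

Both control lines will be started as rings and as trophozoites, with identical washes. Immunostaining for the rosetting PfEMP1 variant will check that the bound cells are not a nonrosetting minority.

Support for this approach comes mainly from one line, and other laboratories report mixed results, so we will first compare both starting stages of our line on dermal cells. Primary cells may give low counts, and static binding will not be reported as proof of sequestration in vivo.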